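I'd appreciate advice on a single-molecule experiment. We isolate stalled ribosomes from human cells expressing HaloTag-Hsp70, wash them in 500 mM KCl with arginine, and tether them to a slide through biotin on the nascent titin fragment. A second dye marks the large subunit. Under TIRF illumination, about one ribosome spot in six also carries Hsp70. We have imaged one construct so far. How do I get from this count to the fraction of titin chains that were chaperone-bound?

First find out what Hsp70 is attached to. Correcting for dye labelling and calling the answer a minimum assumes it sits on titin, but a spot cannot distinguish the chain from its ribosome. Your wash can remove the 40S while leaving both tether and dye in place, and the uncovered ribosomal segments may attract Hsp70.

1. Analyse the imaging stock by mass spectrometry, dividing each iBAQ abundance by the large-subunit average. Titin should be near one. Scarce 40S proteins and recovered eIF6 indicate free 60S.
2. Image identically washed constructs spanning unfolded and folded titin. Unchanging colocalisation suggests a shared site.
3. Exchange some stock into arginine-free HEPES with 100 mM KCl and magnesium, crosslink with DSBU, and search the spectra against every component. Check that titin gives links, for instance to uL29.

If colocalisation varies and Hsp70 links to titin, your count has support as chain binding. If it is flat and links reach only ribosomal proteins such as eL24, report probable background. The mechanism remains an inference, and testing engagement in cells would need gentler isolation.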